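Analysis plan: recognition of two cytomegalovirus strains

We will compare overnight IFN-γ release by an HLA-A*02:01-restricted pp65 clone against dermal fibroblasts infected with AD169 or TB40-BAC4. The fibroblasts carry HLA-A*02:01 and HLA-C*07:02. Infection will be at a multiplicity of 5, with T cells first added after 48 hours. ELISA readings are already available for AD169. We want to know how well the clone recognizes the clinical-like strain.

Expected signal. We will allow for background readings with TB40-BAC4 and will not predict its signal by scaling down the AD169 values. Although it lacks US2, US3 and US6, it retains US11, to which HLA-A*02:01 is sensitive. The apparent resistance of pp65 to US11 probably reflects the unusually large amount that AD169 delivers before evasion begins. With a smaller supply, recognition at 48 hours can disappear, even after IFN-γ treatment.

Targets. Each plate will include uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected cells from the same line, in triplicate.

Presentation control. Parallel wells will receive an HLA-C*07:02-restricted IE-1 clone, with its own peptide control, because this allotype largely resists US2 and US11. To strengthen that response, a set of targets for both clones will receive 300 U/mL IFN-γ for 72 hours before infection and will be washed before co-culture.

ELISA. Supernatants from the pp65 clone on TB40-BAC4 targets will be assayed undiluted, as will uninfected controls. Dilution series will be reserved for positive controls.

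Calculation. For each clone and pretreatment, we will report (infected − uninfected) / (peptide-loaded − uninfected).

Interpretation. A pp65 value near zero, with a working peptide control and a positive HLA-C response, will be read as poor presentation of that epitope. If both clones respond only to peptide, we will check infection by IE-1 staining. We will not attribute a loss to US11 without a matched virus lacking it.

Follow-up. Evidence for this loss is narrow, and findings differ among laboratories. Clinical-like strains can stimulate pp65 responses in other designs, including engineered T cells present from infection onwards. Using one virus stock, we will therefore vary addition time, dose and effector separately, without assuming that earlier addition will succeed. Conclusions will apply only to the conditions tested.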